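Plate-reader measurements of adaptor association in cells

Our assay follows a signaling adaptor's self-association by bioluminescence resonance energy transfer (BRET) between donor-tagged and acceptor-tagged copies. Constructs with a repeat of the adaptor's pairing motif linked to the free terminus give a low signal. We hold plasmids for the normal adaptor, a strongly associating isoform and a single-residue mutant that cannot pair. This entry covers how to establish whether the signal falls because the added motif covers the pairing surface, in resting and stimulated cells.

A low BRET signal looks the same whether a tethered motif binds tightly or binds weakly and is kept in place by high local concentration. A mutation that stops two mutant adaptors from pairing can therefore leave a tail fully able to cap an intact one.

1. Make the negative control by scrambling the tail, displacing its contact residues while retaining composition and linker. This matters most, because a point-mutant tail may suppress the signal and falsely suggest an artifact.
2. Measure tail-free, native-tail and scrambled constructs at matched expression and donor-to-acceptor ratios, since both affect BRET.
3. Repeat the set for each isoform, stimulus and medium. Stronger association may tighten capping, because the tail mimics the partner.
4. Call the block specific when the native tail lowers the signal and the scramble matches the tail-free adaptor. Always check this match, as support for the approach comes from a single enzyme.
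5. If the scramble lowers the signal, test another scramble and the linker alone to distinguish chance binding from disturbance by the fusion.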